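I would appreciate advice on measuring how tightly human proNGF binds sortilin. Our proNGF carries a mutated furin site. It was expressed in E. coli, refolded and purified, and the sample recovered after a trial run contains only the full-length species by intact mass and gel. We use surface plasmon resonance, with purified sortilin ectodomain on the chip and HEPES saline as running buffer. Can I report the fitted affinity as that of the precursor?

Yes, you can. Site mutants mislead when a host cell's proteases cut them elsewhere, which is why expression in a new line calls for a backup-site scan and a blot of its medium. Your protein meets no cells during the assay and is still full length afterward, so that concern does not apply. Run a concentration series spanning the expected dissociation constant, subtract the reference channel and buffer blanks, and fit a suitable binding model. Check the residuals and replicate agreement, then report the affinity for the precursor, stating its mutation.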